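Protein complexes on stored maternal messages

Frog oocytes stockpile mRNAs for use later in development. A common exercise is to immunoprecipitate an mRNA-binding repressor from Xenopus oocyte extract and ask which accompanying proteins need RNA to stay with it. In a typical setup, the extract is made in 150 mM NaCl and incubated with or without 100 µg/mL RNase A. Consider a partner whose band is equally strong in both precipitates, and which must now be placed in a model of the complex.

This partner cannot be placed until digestion has also been tried at higher ionic strength. RNA inside a compact particle may escape cleavage at 150 mM NaCl, making an RNA tether look like a protein contact.

Set up matched tubes with and without 100 µg/mL RNase A at each of 150, 450 and 600 mM NaCl. Incubate them together, and measure the remaining RNA, because salt also changes the enzyme's activity. Immunoprecipitate with uniform washes. Express the partner-to-repressor ratio in each digest as a fraction of that in its untreated twin, and repeat with about four independent extracts.

The most informative pair is the saltiest one whose untreated tube still contains the partner. If the fraction falls there, draw a protected RNA tether in the model. If it remains near one, a protein-mediated connection is likely, though it may be indirect. An interaction that salt itself destroys remains unclassified unless an intermediate concentration preserves it.

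Protection by packing is an inference from sparse evidence, and these paired tubes are how to check for hidden RNA dependence in oocytes.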